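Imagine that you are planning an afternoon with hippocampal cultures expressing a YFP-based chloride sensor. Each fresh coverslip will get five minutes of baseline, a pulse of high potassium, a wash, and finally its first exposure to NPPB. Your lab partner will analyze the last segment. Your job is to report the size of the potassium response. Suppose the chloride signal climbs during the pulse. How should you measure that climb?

Subtract the baseline from the peak, just as you normally would. For each neuron, remove the background, average the signal over the period before the pulse, and find the largest excursion during the potassium response. Divide the difference by the baseline if you want a fractional change.

Seeing NPPB on the schedule may have made you pause. When that blocker is on cultured hippocampal neurons, their resting signal goes up. The case for this being chloride is built on very few cells and includes no pH recording, but it is reason enough to avoid subtracting a drug-induced shift as though it meant nothing.

Now look at the order of events. Your baseline and your peak are both recorded before the coverslip ever meets the drug. However NPPB acts, it cannot alter frames that have already been saved. And high potassium raises the sensor signal in these cultures, so the direction is the ordinary one.

Calculate the change for each cell, average within each coverslip, and report the mean potassium response across coverslips.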